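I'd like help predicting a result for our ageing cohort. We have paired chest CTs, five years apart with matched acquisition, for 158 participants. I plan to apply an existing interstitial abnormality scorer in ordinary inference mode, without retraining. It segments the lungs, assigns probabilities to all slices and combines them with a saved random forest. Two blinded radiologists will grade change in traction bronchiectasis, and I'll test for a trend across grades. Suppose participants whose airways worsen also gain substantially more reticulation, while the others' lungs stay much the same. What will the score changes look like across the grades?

Score changes should rise across the grades, staying near zero in participants with stable airways and becoming clearly positive in those whose traction bronchiectasis worsens. Expect a positive trend, with some overlap between neighbouring grades.

Reticulation is one of the main features an interstitial abnormality scorer responds to. As it spreads, more slices receive high probabilities, and the random forest should return a higher overall score. The scorer need not recognise dilated airways at all, because in your scenario they worsen alongside the reticulation.

Differences in inspiration could shift individual scores, since a shallow breath makes the lung look denser. To erase the trend, though, that variation would have to rival substantial new reticulation or run systematically against the grades, which is unlikely with matched acquisition. The fixed model also measures both visits on the same scale.

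The steps between grades may be uneven, because the score is bounded, and the precision of the trend will depend on how many of the 158 progress. The largest gains should generally be in the highest worsening grades.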